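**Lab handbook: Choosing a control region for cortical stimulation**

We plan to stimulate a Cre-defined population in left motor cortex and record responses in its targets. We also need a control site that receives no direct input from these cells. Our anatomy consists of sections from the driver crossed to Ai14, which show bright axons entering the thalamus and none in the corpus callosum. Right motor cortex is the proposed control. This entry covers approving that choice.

Trace the cells virally before approving the site. Ai14 can display a dense pathway while completely missing another, so the proposed control may receive direct input.

1. Inject left motor cortex with 200 nL of AAV2-CAG-Flex-ArchT-GFP and allow three to four weeks. Strong membrane labeling helps reveal fine axons, and injecting one side makes incoming branches recognizable on the other.
2. Include large injections, because small ones can miss a real projection.
3. Confirm that green somata are tdTomato-positive and restricted to the intended layer and side. Otherwise, the axons could belong to other cells.
4. Examine serial sections through right motor cortex as well as the callosum, because branches can be visible where no crossing fiber is found.
5. If green axons reach the site, choose another control and inspect it equally closely. If none do, approve it provisionally and record the source areas and injection sizes tested.

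How often reporters miss pathways is unknown, so make this check for each driver.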